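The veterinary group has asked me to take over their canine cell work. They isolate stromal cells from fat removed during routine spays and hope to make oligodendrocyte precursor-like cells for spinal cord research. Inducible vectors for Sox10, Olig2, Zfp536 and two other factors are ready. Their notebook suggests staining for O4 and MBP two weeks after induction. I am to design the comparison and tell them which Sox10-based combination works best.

In rat adipose stromal cells, Sox10 alone induces O4 and proliferation without full conversion, so an O4 count flatters incomplete cocktails. MBP, MOG, CNPase and O1 are detectable before any treatment. Myelin-associated glycoprotein (MAG), however, starts out absent and appears unusually early in conversion. Even so, the first converted cells take three to four weeks, which puts the notebook's endpoint too soon. All this comes from one laboratory, so I must establish markers and timing again for dogs.

1. I will include vector-only and Sox10-only wells in the screening medium, and reject any ranking marker that either expresses widely, including MAG. I will confirm that the antibodies recognize canine tissue.
2. I will keep the transgenes on in serum-free medium with EGF, bFGF and PDGF-AA. At about four and six weeks, I will fix parallel plates in 4% paraformaldehyde for ten minutes, keeping spares in case dog cells are slower.
3. I will stain for MAG and nuclei, permeabilizing if the antibody requires it. O4 in unpermeabilized sibling wells will be supporting evidence only.
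4. I will set the MAG threshold from vector-only wells. A converted cell must be MAG-positive with a small soma and branched processes, since branching alone can occur with incomplete cocktails.
5. I will image whole wells to catch sparse colonies, then rank by 100 × converted cells / intact nuclei against Sox10 alone. I will report colony counts and the Sox10-positive fraction too, because selective growth also changes percentages.

For the best combinations, I will test endogenous Olig2 with untranslated-region primers and look for connexins 29 and 47. Schwann cells also make MAG, so I will check myelin protein zero and periaxin. Finally, I will look for ensheathment of multiple axons in coculture and switch the transgenes off for two weeks to test stability. None of this would by itself demonstrate compact myelin.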